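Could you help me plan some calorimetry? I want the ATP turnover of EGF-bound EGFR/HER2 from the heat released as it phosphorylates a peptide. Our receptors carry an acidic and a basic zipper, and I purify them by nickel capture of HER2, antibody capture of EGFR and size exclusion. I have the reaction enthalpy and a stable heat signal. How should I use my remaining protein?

Spend some on quantitative mass spectrometry first. The calorimeter sums heat from every enzyme, and EGFR homodimers could make up around half your dimers despite the zippers and columns.

Convert the EGFR:HER2 molar ratio R into a heterodimer fraction, f = 2/(R + 1). Then run EGFR homodimers identically and convert both heat signals to turnover per dimer. Provided only these species contribute, and independently, your answer is [k_mix − (1 − f) × k_homodimer]/f.

Next, try swapping EGFR's dimerization arm for a linker, which weakens self-pairing yet preserves HER2 association and phosphorylation. Its purification behavior is untested, so remeasure R.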